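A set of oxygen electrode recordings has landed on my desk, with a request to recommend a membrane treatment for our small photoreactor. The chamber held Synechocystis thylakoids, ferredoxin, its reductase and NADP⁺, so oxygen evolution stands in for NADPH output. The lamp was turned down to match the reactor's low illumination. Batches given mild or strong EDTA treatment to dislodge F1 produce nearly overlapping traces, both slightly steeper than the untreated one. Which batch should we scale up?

Overlapping traces can arise because stronger treatment opens more proton leaks while also shedding more phycobilisomes. With photons in short supply, the smaller antenna eats up the extra gain. An electrode reports the same electron flow as an NADPH absorbance assay, so it is just as vulnerable, and these recordings cannot rank the treatments.

I need to restore light harvesting and measure again. I will include a batch stripped at 10 mM EDTA and wash everything twice into buffer with 10 mM MgCl₂. Each batch, untreated included, then gets purified phycobilisomes, starting near 18 µg phycocyanin plus 9 µg allophycocyanin for 5 µg chlorophyll per milliliter. After 20 minutes in the dark at room temperature, I will spin the membranes down and discard the unbound material. I will repeat with larger additions until oxygen evolution stops increasing.

I anticipate about twice the coupled rate, compared with a rise of a third or so without antennae, although our lighting could shift those sizes. I will recommend whichever reconstituted batch approaches the reconstituted, untreated one given 2 mM ADP and 5 µM FCCP.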